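In fast-exchange NMR titrations of nucleotides with amino acids, protons on the same molecule can give apparent dissociation constants (Kd) different enough to reverse a ranking. With glycine, AMP can look like the best partner through H8 and the worst through H2. With aspartate, H2 indicates the tighter binding. Relying on one proton can therefore let your choice of probe pick the winner.

Extreme values often come from small or nearly linear shifts, which constrain the fit poorly. That explanation isn't established for AMP, whose protons can disagree even when curves appear to plateau early. They might instead sense different processes, such as additional binding sites or changes in magnesium binding or phosphate protonation.

Fitting one shared Kd favors the larger, more reliable shifts. It agrees with independent measurements for cyclodextrin complexes and is more precise than averaging separate fits for proteins, though its accuracy for amino acid–nucleotide binding isn't established.

First, track every resolved, nonexchanging proton, aiming for at least two per molecule. Fit each separately to δ = δ₀ + Δδmax·L/(Kd + L), where L is the ligand concentration. Use the quadratic binding equation unless Kd far exceeds the observed molecule's concentration. Do not rank from straight lines alone, because they determine only Δδmax/Kd.

Next, plot each proton's log Kd, with bootstrap confidence intervals, against its largest observed shift change, marking which curves saturate. Estimate noise from matched, replicate ligand-free samples. This shows whether disagreement is confined to poorly constrained curves, but not why it occurs. If the protons agree, or only small or nearly linear shifts deviate, rank by one shared Kd per molecule. If large, saturating shifts conflict, report each proton separately and check pH, magnesium and chemical shift referencing.

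In shared fits, let each proton keep its own δ₀ and Δδmax. Show the per-proton spread, and do not average unfiltered values.

Finally, repeat the ranking with each proton left out. An omission that leaves no well-constrained curve is uninformative, so report that the value rests on one proton.

The disagreement occurs for AMP with glycine and aspartate, and possibly for CMP, in phosphate buffer with magnesium at 298 K. Its extent in other nucleotide systems isn't established. It does not always change the winner, since aspartate still tends to favor UMP. Any well-fitted proton is enough when each molecule has several that all agree, or that differ far less than the molecules do.

Claim tighter binding only if the difference exceeds its uncertainty and survives every informative omission. If such an omission reverses the order, call the ranking probe-dependent, name the proton responsible, and use another experimental technique before building on it.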